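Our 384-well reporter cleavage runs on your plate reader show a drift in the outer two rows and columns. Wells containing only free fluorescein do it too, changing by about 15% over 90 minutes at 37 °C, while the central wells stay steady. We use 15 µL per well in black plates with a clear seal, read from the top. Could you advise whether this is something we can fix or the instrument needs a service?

This is very likely something you can fix without a service. Drift confined to the outer wells, even with free fluorescein, points to evaporation or uneven warming, and 15 µL wells are sensitive to both.

- Evaporation is the likeliest cause if the drift continues throughout the run. Use an optical qPCR-grade seal, press it down firmly around the perimeter, and increase the volume to 25 to 30 µL if you can.
- Condensation on the seal interferes with top reading. If your model allows it, set the upper heater 1 to 2 °C above the lower one, or read clear-bottom plates from below.
- Uneven warming usually settles within 20 to 30 minutes. Preheat the reader and equilibrate the plate before starting the reaction.

To distinguish these, fill a plate with fluorescein, seal it, spin it briefly and run it for 90 minutes at 37 °C, weighing it before and after and checking for fogging and low edge wells. Then run a fresh plate at room temperature, which should be nearly flat.

In the meantime, fill the outer two rows and columns with water and use the central 240 wells, including a few fluorescein references.

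Please contact us about a service if the pattern persists at room temperature, or at 37 °C in a prewarmed plate with no liquid loss or fogging. The raw data and plate map would help us check the optics and heating.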